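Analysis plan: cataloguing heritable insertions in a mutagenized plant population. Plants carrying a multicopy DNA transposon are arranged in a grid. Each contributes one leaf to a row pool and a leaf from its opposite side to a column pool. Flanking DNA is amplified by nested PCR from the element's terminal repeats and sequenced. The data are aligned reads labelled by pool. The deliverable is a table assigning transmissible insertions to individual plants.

The conventional first pass would keep sites with both junctions and enough reads to resemble a heterozygote. We will use neither criterion, because both discard real insertions. Each junction has its own repeat variant and flank, and efficiency differences compound: relative yield is e^n for relative efficiency e over n cycles. Counts can therefore span hundreds of fold regardless of genotype. Since a given insertion amplifies reproducibly, detection in independent leaves will be our evidence.

1. Verify transposon bases beyond the primer, convert both orientations to one coordinate, and sum them, retaining one-ended sites.
2. Multiply each count by the mean pool total divided by its own pool's total.
3. Derive a low detection floor from unrelated pools.
4. Call sites above it in exactly one row and one column, without demanding closely matched counts.
5. Label single-axis sites probably somatic, ubiquitous sites ancestral, and sites in several rows and columns shared, pending genotyping.

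We will check that row and column counts correlate, measure end bias among the calls, and test transmission in progeny, including faint and one-ended sites.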